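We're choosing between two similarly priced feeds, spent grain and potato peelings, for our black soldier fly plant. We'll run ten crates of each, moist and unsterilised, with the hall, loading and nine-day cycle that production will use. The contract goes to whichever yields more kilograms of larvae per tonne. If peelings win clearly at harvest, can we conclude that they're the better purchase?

Judging at one endpoint can hide a large early difference. In yeast, for example, silenced DNA strongly resists an introduced polymerase at first, but leaks enough later to disguise that protection.

Your crates may have such an episode. Bulk feeds heat themselves at different times, and one can overheat yet look ordinary by harvest. That misleads people who go on to attribute growth to nutrition.

Your decision, though, rests on yield under the very conditions you're testing. If the grain runs hot in this trial, that is part of how it performs in your plant, and any resulting loss is already counted in the harvest. So yes, you can. Weigh each crate's larvae on day nine, compare yields per tonne, and buy the peelings if they come out clearly ahead.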